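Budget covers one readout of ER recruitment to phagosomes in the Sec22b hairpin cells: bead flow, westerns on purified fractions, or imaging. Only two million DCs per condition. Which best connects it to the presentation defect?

I'd choose bead flow. It measures thousands of individual phagosomes from your cell numbers, and can read ER recruitment and antigen degradation together. Westerns on purified fractions usually need tens of millions of cells, and contaminating ER is hard to exclude.

- Reserve about 400,000 cells for presentation with the same ovalbumin beads and a peptide titration, plus 100,000 to confirm knockdown. Using one batch for everything is what connects the results.
- Give the rest 3 µm beads, about three per cell, for 15 minutes, then chase for 0, 45 and 120 minutes. Label external beads before homogenising so you can exclude them.
- Gate on single beads and stain for TAP1 or calnexin, LAMP1 and remaining ovalbumin. Include an isotype control and beads added after homogenisation, which reveal ER sticking during preparation.

Practise the homogenisation on spare untransduced cells, and use low-binding tubes, because losses are your main risk.

Imaging is the better choice if knockdown is patchy or your defect is with dead cells rather than beads, although confocal cannot separate phagosomal membrane from adjacent ER.

Lower ER signal alongside lower presentation is still a correlation. The hairpin may also deplete IRAP storage endosomes, whose loss speeds maturation and impairs cross-presentation even with normal ER delivery. If LAMP1 arrives early and ovalbumin disappears faster, stain a spare coverslip for IRAP and Sec22b before crediting the ER. If you can stretch to one extra condition, make it rescue with hairpin-resistant Sec22b, to show that both recruitment and presentation depend on it.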